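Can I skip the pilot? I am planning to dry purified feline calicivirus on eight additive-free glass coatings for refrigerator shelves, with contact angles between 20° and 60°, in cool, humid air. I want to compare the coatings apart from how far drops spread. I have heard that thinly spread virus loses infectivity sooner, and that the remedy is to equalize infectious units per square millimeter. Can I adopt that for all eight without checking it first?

Check it on two coatings first. What you heard is true on plain glass, where spreading this virus over tenfold more area shortens survival about fivefold. It is also true that, under your conditions, identical drops lose infectivity some five to ten times sooner at 20° than at 60°. Density is likely to be one contributor, but it predicts only about a factor of two, and the balance could come from quicker drying, the coating's chemistry or virus that rinses off poorly.

Photograph drops next to a ruler and calculate density as concentration × volume / wetted area. On your most and least wettable coatings, run one set of identical drops and another with concentration set to target density × footprint / drop volume. Time the drying, which this adjustment will not equalize, and measure recovery once the spots are dry. Then follow both sets to the same detection limit.

Any gap left at equal density and recovery points to drying or the coating. Hold back the other six until you have seen how much matching changes this pair.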